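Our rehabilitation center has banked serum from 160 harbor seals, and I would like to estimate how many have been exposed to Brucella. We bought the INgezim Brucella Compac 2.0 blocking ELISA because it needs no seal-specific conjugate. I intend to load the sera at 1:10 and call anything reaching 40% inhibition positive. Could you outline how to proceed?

Establish a dilution for seals first. In dolphins, livestock dilutions give false positives, probably because concentrated serum blocks the kit's antibody nonspecifically. The provisional dolphin setting of 1:20 may not transfer.

Obtain sera from culture-confirmed seals and dozens of captive seals with no wild contact, no compatible illness and previous negative serology. Run both panels in duplicate at 1:5, 1:10, 1:20 and 1:40, keeping the 40% cut-off. Among dilutions giving no false positives, choose the one detecting the most infected seals, since overdilution loses true positives. Then screen your bank.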